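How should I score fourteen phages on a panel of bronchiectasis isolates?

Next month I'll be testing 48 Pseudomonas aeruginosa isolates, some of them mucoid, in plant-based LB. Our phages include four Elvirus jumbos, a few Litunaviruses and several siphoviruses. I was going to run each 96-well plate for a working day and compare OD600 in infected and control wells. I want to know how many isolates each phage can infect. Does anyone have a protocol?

Best answer: Leave each plate in for 24 hours and score all of it. That is the change that matters most. Some Elvirus jumbos lyse their isolation hosts in your medium only once the uninfected culture is stationary. A daytime run could end too soon, and the conventional virulence index would ignore that lysis even in a longer run, because it integrates only up to the control's plateau. Yours may not all behave this way, but allow for it.

1. Use purified stocks if possible. Crude lysates can carry toxins, tailocins or endolysins that might reduce OD with no phage multiplication.
2. Put 200 µL of growing culture at OD600 0.1 in each well and add 10 µL of phage at 2 × 10⁸ PFU/mL, about one phage per ten cells. Include every isolate uninfected.
3. Take a reading every quarter of an hour.
4. Divide the entire area under each infected curve by the area for that isolate's control. Below 0.8 means sensitive. These settings are serviceable, though it hasn't been established that they yield truer host ranges.
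5. Recalculate that ratio cumulatively at each reading, and report the first time it is under 0.8 as the speed. That keeps slow phages distinct from inactive ones.
6. Look through the plots, since a short collapse followed by regrowth could finish above the cutoff.
7. Spot serial dilutions of 10⁹ PFU/mL phage on lawns in 0.5% top agar and look for individual plaques. Include the liquid negatives, as plates pick up missed pairs, particularly with Litunaviruses, siphoviruses and cloudy plaques.
8. Use 0.3% agar for your four jumbos, whose plaques may not show at 0.5%. They can develop slowly and your mucoid isolates can overgrow them, so a blank lawn doesn't rule out a host.

Even with clean stocks, induced prophages might account for a hit seen only in broth. Give two counts for each phage, one for plaque-confirmed hosts and one for unconfirmed liquid hits.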